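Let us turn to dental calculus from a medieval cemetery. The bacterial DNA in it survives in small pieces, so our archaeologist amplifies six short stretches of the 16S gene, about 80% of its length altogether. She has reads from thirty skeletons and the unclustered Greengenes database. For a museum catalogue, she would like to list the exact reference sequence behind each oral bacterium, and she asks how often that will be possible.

Suppose we grant her flawless reads, with no ancient damage. She should still expect only about four references in ten to be uniquely recognisable. With V4 alone, it would be about two in ten.

Why so few, when she reads most of the gene? Picture an entry with a hundred lookalikes in one region. Five more regions might eliminate ninety-nine. That is a huge gain, yet the survivor, differing only in an unread stretch, still prevents an exact name. Unclustered databases are full of such survivors.

My percentages come from one panel and one database, and oral bacteria may depart from the average. So have her count. First, simulate PCR on every distinct reference, tolerating about two mismatches per primer. Second, remove primers and unread bases. Third, group references that match throughout, recording a failed region as a separate state. Finally, divide the number of amplified entries standing alone by the total.

Her catalogue should list tied references together as groups. If genus names would satisfy the museum, a single region will often do.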